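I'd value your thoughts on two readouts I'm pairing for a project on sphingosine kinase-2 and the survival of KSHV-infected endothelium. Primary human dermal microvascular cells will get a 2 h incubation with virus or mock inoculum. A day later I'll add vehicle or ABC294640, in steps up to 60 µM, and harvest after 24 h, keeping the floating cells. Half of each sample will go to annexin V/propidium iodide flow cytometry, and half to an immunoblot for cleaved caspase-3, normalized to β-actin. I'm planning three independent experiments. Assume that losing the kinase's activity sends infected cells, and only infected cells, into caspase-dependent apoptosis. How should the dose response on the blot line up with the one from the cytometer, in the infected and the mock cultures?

The two assays sample the same cells but count different things. Cytometry gives the fraction of cells exposing phosphatidylserine, whereas the blot gives the cleaved caspase-3 retained per unit of actin. Caspase activation drives that exposure, and keeping the floating cells means that neither assay systematically misses the detached population.

Normalization assumes that actin represents living and dying cells equally. Late apoptotic cells can cleave actin and leak both proteins, while still scoring as annexin V and propidium iodide positive. This error would not cancel across doses, because it grows with death. To reverse the trend, however, most dying cells would have to be well into secondary necrosis at harvest. After 24 h, a mixture of early and late stages is more likely, so some flattening of the blot at the highest dose is the probable limit of the effect.

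ABC294640 could also kill through other targets at tens of micromolar. The mock series receives identical concentrations and would reveal general toxicity, which would have to be substantial to erase the contrast. An off-target effect confined to infected cells would escape that control, and knockdown would be needed to attribute death to the kinase. That concerns the mechanism, though, and would not make two apoptosis readouts disagree.

Under the stated assumption, the readouts should rise together in infected cultures, over roughly the same concentrations. The roughly 17 and 19 kDa caspase-3 bands should strengthen as total annexin V positivity, including double-positive cells, increases. Mock cultures should stay near their vehicle baseline in both assays, with faint or absent bands. The agreement should be in direction and dose ranking, without matching fold changes, since a nearly blank vehicle lane inflates blot ratios and the cytometric increase is limited by the fraction of cells infected.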